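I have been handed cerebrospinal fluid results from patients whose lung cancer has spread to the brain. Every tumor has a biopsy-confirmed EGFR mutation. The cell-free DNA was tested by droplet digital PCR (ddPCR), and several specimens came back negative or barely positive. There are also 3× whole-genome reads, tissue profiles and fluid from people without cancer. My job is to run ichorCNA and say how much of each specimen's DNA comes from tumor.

These data arise when tumor and normal cells release DNA into the same fluid. The PCR counts molecules from one position, while ichorCNA infers the mixture from gains and losses across chromosomes. If the shedding cells lack that mutation, or the assay fails, the first can be blank while the second is high. I therefore cannot cap the negatives at twice the detection limit, and my plots need room for tens of percent.

My main task is finding the lowest value I can trust. In plasma, ichorCNA can level off near 5% even with low-purity settings, though it often reaches zero. I cannot assume either behavior for spinal fluid.

First, I will keep some noncancer specimens out of the reference panel and score them as unknowns. I will add patient specimens shown independently to have low burden, perhaps by a multigene assay, because noncancer controls may understate the floor.

Second, I will split the ddPCR positives into quartiles and correlate the two measurements within each. If ichorCNA stays level while allele fractions fall, I will label that range unquantifiable. A zero will not mean that tumor DNA is absent.

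Third, I will treat negatives well above the floor as possible PCR misses and compare them with tissue, other taps and the clinical course. Another copy number program would reuse the same reads, so its agreement would not be independent proof.

Fourth, I will calculate the chance of sampling no mutant molecules, exp(−300 × nanograms assayed × expected allele fraction). For an allele fraction of 0.05, that is about 22% with 0.1 ng but negligible with 2 ng, so I need the actual inputs.

If anyone needs numbers below the floor, a fragment-length model might help, but I would have to train it for this fluid and validate its low range on held-out patients.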